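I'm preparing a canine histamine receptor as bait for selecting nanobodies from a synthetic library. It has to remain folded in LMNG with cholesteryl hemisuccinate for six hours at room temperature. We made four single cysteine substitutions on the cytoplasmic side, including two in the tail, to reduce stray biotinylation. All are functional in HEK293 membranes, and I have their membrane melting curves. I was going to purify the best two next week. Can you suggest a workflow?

Put all four through a small purification, along with wild type. Your shortlist could discard the best bait. A mutant missing its palmitate can look normal in membranes and fail in micelles, while an apparent loser can be nearly as stable as wild type once purified. The evidence for this is narrow, so test it in your own LMNG buffer.

Match ligand and cholesteryl hemisuccinate across samples. Warm them to about 40 °C, adjusting until wild type loses activity measurably, and chill aliquots at intervals. Assay G protein activation with roughly 20 ng per reaction. Subtract background, divide by each sample's unheated activity, and choose on that fraction even if the melting curves disagree.

Also send wild type and mutants for tandem mass spectrometry, because those curves cannot locate palmitate. Request trypsin or chymotrypsin digestion without reduction or alkylation, and a search for cysteine plus 238.23 Da. The modification is fragile, so a missing signal does not establish absence.

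Keep any acylated cysteine and the N-terminal glycans, then confirm that your choice survives six hours at room temperature.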